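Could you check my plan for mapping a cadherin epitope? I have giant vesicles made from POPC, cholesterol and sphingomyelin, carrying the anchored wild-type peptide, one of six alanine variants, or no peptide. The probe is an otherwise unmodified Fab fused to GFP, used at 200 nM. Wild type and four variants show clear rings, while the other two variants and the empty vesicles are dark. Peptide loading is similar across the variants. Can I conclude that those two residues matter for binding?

Yes. Vesicle rings can mislead when a protein carries membrane-seeking groups, such as attached aromatics, which can stick to bare cholesterol-rich bilayers without any epitope. That calls for a PEG-lipid coat. Your Fab has no such attachment, and its empty vesicles are dark, so keep your current formulation.

Divide equatorial membrane intensity by background for at least 20 vesicles per peptide, taking 1 as no detectable binding. Compare each variant with wild type across independent preparations, and report the two residues as important for recognition in this membrane.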